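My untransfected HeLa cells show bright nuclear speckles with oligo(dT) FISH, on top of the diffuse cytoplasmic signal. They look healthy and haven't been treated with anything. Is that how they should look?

Yes, that's how they should look. Nuclear speckles are naturally rich in poly(A) RNA, so healthy HeLa cells typically show a few dozen bright, irregular patches over a weaker nucleoplasmic signal, with dark nucleoli and diffuse cytoplasmic staining.

An mRNA export block shifts that balance. The nucleus becomes much brighter, often with larger, rounder speckles, while the cytoplasm fades. Since speckles are present either way, the useful measurement is the ratio of nuclear to cytoplasmic mean intensity. Use DAPI to outline the nuclei, subtract background and measure around 100 cells per condition.

Keep these cells as your baseline and go ahead. Set the exposure so that their speckles reach only about a third of the detector's range, then hold it constant, since nuclei with an export defect can easily saturate.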